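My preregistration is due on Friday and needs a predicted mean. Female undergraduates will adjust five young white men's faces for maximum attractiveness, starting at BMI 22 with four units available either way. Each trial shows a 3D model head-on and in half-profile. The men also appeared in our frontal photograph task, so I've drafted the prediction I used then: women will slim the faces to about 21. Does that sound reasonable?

Predicting 21 would probably put you too low and commit you to slimming that never appears. Two-view 3D faces tend to be set about 1.4 BMI units above frontal photographs of the same men, whereas new raters or different prototype faces barely shift the answer. Register roughly 22 to 22.5, with no expected reduction from baseline. Support for that adjustment is still limited, so have your participants also adjust the photographs, randomizing block order. Average their paired differences, and test each format against 22 separately.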